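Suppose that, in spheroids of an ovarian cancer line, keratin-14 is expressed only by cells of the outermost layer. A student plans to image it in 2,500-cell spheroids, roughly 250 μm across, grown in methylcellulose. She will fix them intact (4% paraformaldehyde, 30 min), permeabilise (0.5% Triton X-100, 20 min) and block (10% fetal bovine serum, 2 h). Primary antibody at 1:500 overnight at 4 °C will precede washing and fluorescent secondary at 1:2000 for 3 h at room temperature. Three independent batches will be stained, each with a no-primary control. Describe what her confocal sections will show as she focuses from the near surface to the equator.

I'll follow the signal from the keratin to the detector. Keratin-14 sits in insoluble cytoplasmic filaments, so fixation should hold it in place and Triton should open the cells without washing it out or moving it inward. Residual methylcellulose should largely leave with the washes. The outer cells are the first to be fixed, permeabilised and reached by each antibody.

Could the antibodies fail to reach the centre? They could, particularly the dilute secondary in only three hours. But 2,500 cells in a 250 μm sphere implies cells roughly 15 to 20 μm across, and that one layer is all the antibodies need to cross. Since the interior has no keratin-14 by assumption, poor penetration loses no real signal and doesn't change the picture. It matters only if she wants to prove that the core is negative, which the no-primary control cannot do. Stained cryosections would settle that.

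Next, the light has to get in and out. An uncleared spheroid scatters appreciably over roughly 50 to 100 μm, and the equator lies about 125 μm deep. However, the positive cells there are at the edge, where much of the light passes through little overlying tissue. I would expect some dimming and blurring, especially with a mismatched objective and mounting medium, but the rim should remain visible.

So her first sections should show a small, filled patch of positive cells as the plane grazes the near cap, with filamentous cytoplasm around dark nuclei. Roughly 15 to 20 μm in, a dark centre should open. The resulting ring will look broad at first because the shell is cut obliquely, then grow in diameter and become thinner. At the equator she should see a somewhat dimmer ring, about 250 μm across and one cell thick, around an unstained core. The no-primary controls should show only faint background.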